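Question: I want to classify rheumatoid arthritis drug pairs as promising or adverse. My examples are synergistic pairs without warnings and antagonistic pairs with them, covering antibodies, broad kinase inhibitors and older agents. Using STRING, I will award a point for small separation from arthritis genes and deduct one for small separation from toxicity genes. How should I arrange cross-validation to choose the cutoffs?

Best answer: Before choosing folds, notice that your examples differ in breadth of action as well as in safety. When an incidental trait contributes to a measurement and is unevenly shared, it can cancel or overturn the expected contrast. Children remember answers to short sums better, possibly because fewer intermediate totals intrude. Give those answers the longer delays, and waiting can seem to improve memory.

Broad or central targets might similarly bring a pair close to every gene set. For this or some other reason, synergistic, unflagged anticancer pairs tend to be nearer both disease and toxicity genes. Arthritis may differ, but if it follows suit, your two points will cancel.

Don't penalize closeness as though it were risk. First examine its direction, including against unrelated gene sets and with random targets matched for number and degree. Then try what works better in cancer: a random walk with restart 0.5, followed by preranked enrichment of non-seed genes above the elbow. Inside each training fold, select sets that differ in the expected direction and choose cutoffs that maximize balanced accuracy. Check specificity on held-out pairs. Cardiotoxicity and neurotoxicity can still point the wrong way after propagation, so give them no vote unless they pass that selection.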